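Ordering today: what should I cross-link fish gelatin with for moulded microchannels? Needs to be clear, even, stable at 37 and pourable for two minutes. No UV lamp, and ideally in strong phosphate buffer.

Order microbial transglutaminase. It works in phosphate, needs no light and gives nearly colourless gels that hold at 37 °C, setting slowly enough to mix and pour evenly. Choose a preparation with stated activity and no caseinate, which clouds some food-grade blends.

- Start with 10 to 15% gelatin in 50 to 100 mM phosphate at pH 6.5 to 7. Test anything stronger on 1 mL first, because high phosphate can cloud gelatin. Cloudiness on adding a concentrate may be temporary, so mix for at least 30 seconds and add enzyme only once clear. If it persists, use less phosphate.
- Degas the gelatin, filter the enzyme stock, and gently mix in 10 to 20 U per gram of gelatin. Halve the dose if it thickens too soon.
- Cure in a humid box for four to six hours at 37 °C, or overnight at room temperature. Cold-water fish gelatin may need the upper end of both concentration ranges.
- Heat in the covered mould at 70 °C for about 15 minutes to stop the enzyme, then soak overnight in running buffer before measuring the channels.

If you need setting within minutes, four-arm PEG-NHS is the alternative, but it costs more, its working time is very sensitive to pH, and it can phase separate in strong phosphate. Glutaraldehyde is cheap if yellowing and toxicity are acceptable. Skip genipin, which turns blue, and EDC, which performs poorly in phosphate.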